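When does dividing by a reference make a measurement worse? In calcium imaging with the dye Fura-2, signals from two excitation wavelengths are divided in the hope of cancelling fading. They can fade at different rates, however, so the ratio drifts while calcium stays still.

Immunologists meet another case with MHC class I, the molecules that display protein fragments on cells. Rapidly destroying an abundant protein can increase both the display of its fragment and the total of the displaying molecule, probably because fragments are in short supply. Dividing one by the other then understates the increase. In both cases, the reference moves in a way that the calculation ignores.

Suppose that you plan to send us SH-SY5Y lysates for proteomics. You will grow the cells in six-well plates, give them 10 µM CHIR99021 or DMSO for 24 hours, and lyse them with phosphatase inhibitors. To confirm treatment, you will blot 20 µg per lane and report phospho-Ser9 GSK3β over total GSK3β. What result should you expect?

Your denominator is the very protein that the drug acts on. Whenever a treatment can reach the reference, the quotient reports two changes at once: a growing reference hides an effect, and a shrinking one can create it. Total GSK3β corresponds to the second wavelength or the MHC total. Neither example tells you its direction, but under your conditions it is known to fall. Your ratio may therefore rise, suggesting extra phosphorylated protein where there is none.

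CHIR99021 lowers the amount of GSK3β in these cells as well as inhibiting it, so expect a weaker total band and do not require it to match DMSO. Normalise β-catenin, total GSK3β and phospho-Ser9 separately to GAPDH or a total-protein stain, then divide each by its matched vehicle value. Send us batches with comparable loading and a β-catenin rise beyond the variation between vehicle replicates. Record phospho-Ser9 without passing or failing on it, and show both components beside any ratio.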